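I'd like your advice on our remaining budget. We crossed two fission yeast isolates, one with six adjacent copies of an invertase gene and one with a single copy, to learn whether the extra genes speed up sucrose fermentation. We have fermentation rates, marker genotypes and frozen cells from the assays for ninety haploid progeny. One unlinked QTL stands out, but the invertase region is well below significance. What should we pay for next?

The usual move is to buy more markers and progeny, but markers report ancestry, and repeats can be gained or lost between them unnoticed. Spend first on quantitative PCR of all ninety frozen samples, normalizing invertase to a single-copy gene and calibrating to the one-copy parent. Then fit fermentation rate against measured copies separately for each allele of your main QTL, reporting both slopes with confidence intervals. Dosage may matter in just one background. Stability is hard to predict, so check: if every count matches its parental haplotype, your scan already tested the average effect.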